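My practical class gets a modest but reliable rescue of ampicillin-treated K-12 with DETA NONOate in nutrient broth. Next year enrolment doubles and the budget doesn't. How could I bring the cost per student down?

Shrink the volumes first, since DETA NONOate is probably your biggest expense. Going from 10 mL cultures to 1 mL at the same concentration cuts donor use by 90%. Pilot it beforehand, because changing the vessel alters aeration and NO loss, and a modest rescue could disappear.

- Spot 10 µL drops of each dilution, fitting a whole series on one plate.
- Have pairs run ampicillin with and without donor, share the untreated and donor-only controls, and pool the class results.
- Get a bulk quote, store the powder dry and frozen as directed, and dispense just enough fresh stock in cold 10 mM NaOH.

Keep the donor and strain, since reoptimising could swallow any savings. Your pilot could include minimal salts with 0.4% glucose, where NO may protect better, but switch only if ampicillin still kills well within the session and you need less donor. If small cultures disappoint, let several pairs sample each original-sized flask.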